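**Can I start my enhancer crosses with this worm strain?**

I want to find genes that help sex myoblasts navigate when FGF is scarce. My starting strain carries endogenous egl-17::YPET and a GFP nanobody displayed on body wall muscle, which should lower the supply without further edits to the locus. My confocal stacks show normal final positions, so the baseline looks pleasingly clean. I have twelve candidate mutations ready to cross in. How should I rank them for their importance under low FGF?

**Best answer**

Hold the crosses, because your strain may not have low FGF at all. The muscle nanobody trap, Morphotrap, can bind a tagged Wnt while failing to capture visible EGL-17::YPET, and nobody knows why. You could end up ranking all twelve mutations at a normal ligand supply.

Rebuild the background around EGL-15(5A), the receptor isoform for EGL-17. Avoid 5B, which mediates LET-756 signalling. Put a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH into a safe harbour with Cas9 and a self-excising cassette. Then combine it with your tagged ligand and the myoblast marker Phlh-8>2x mTurquoise2::PH.

First, look for capture on a spinning disk. Subtract a background image, taken with 445 nm excitation and emission near 642 nm, to clear gut autofluorescence. Muscles near the source should carry ligand with the transgene and lack it otherwise. The tag should not matter, but the existing evidence comes from mNeonGreen, so check yours. Also make sure the muscles look healthy, as the receptor could signal there or bind something else.

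Next, establish your baseline. Use gonad or vulval development to pick larvae whose migration should be complete, and ask whether each of the two myoblasts is centred over the uterine cells and P6.p. Roughly half will miss, usually by stopping short and occasionally by straying dorsally or ventrally.

Then show that the myoblasts receive less ligand. Take only properly placed cells from each genotype, since a distant cell can be dim merely because it is distant. Measure signal inside their outlines in z-projections, with photon counting if available, and run a Mann–Whitney test at matched stages. Both one-cell and eight-cell stages should show a drop.

Now cross in your candidates. Score each with and without the sink, and rank them by how much they worsen placement beyond what the two separate defects predict. Your conclusions will apply to partial depletion in larvae, and adult muscle patterning will need separate scoring.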